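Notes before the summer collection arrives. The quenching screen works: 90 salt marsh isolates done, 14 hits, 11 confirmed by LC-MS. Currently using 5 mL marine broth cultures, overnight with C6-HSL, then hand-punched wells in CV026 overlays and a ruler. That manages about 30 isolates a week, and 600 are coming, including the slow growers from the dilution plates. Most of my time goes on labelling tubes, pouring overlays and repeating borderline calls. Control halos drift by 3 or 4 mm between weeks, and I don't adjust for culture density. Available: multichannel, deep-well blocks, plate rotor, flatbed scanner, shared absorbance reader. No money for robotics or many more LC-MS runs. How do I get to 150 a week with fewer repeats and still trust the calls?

I'll move to deep-well blocks and a liquid CV026 readout, which gets rid of tube labels, overlays and the ruler. Four blocks a week, each holding 40 isolates in duplicate plus 16 controls, covers 160.

I'll grow 600 µL cultures under breathable seals, grouping slow growers separately and starting them several days earlier. After reading OD600, I'll bring them to roughly the same density and add my usual C6-HSL concentration in marine broth with 50 mM MOPS at pH 6.7, since alkaline cultures destroy AHL without any enzyme. Anything that barely grows gets more time or its isolation medium before I call it negative.

Seawater-based R2A and casamino acids media can abolish the CV026 response without cells, making every isolate look like a hit. The cause is unclear, so buffering may not be enough. Unless a medium keeps strong colour after a full cell-free incubation with AHL, I'll pellet cultures grown in it, wash, and incubate them in PBS with C6-HSL. Those negatives stay provisional, since pelleting discards secreted enzymes and PBS may stress salt-dependent isolates.

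After the overnight incubation, I'll spin the blocks and add 10 to 20 µL of supernatant to CV026 in LB, making 200 µL. After about 24 hours at 28°C, I'll dry the plates, dissolve the violacein in DMSO and read at 585 nm. One initial titration will put the undegraded control just below saturation. Every block gets cell-free standards at 100, 50, 25 and 0%, a confirmed degrader and a known negative, all incubated in the same medium or buffer as its samples. Scoring against these and starting CV026 from single-use frozen aliquots should handle the drift.

My provisional cutoffs are under 30% remaining for a hit and over 70% for a negative, with one retest for intermediate or discordant results. Hits get a pH check and a fresh AHL spike into their supernatant just before the reporter assay, where poor colour flags reporter inhibition. LC-MS is reserved for the strongest, most distinct survivors.

Before the collection arrives, I'll run the 11 confirmed hits, the three unconfirmed ones and about 20 negatives to settle those cutoffs. If reader access becomes the bottleneck, I'll spot supernatants onto fixed-volume lawns in rectangular trays, scan them and measure in ImageJ.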